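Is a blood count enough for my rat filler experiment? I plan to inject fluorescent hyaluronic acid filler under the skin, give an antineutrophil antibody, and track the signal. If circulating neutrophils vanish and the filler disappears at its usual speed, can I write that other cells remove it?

Your signal reflects events inside the filler, while your count samples blood. In mouse hyaluronic acid cryogels, nearly emptying the blood still leaves roughly a sixth of implant neutrophils. Degradation continues, although disabling the phagocyte oxidase almost stops it.

Rats need their own check. Count neutrophils in and around treated and control fillers on day 1 and near the control half-life, using a marker your antibody cannot mask. If some persist, test oxidase loss and irradiation with marrow rescue, both of which also affect macrophages, and report the neutrophils' role as unresolved.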